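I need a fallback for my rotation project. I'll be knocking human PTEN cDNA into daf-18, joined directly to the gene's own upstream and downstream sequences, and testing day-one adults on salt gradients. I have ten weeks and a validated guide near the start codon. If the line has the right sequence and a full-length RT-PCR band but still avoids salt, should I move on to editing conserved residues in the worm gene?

That fallback treats the failure of one construct as the failure of the protein it encodes. An imported gene can be intact and transcribed without furnishing enough product to do the job, and the phenotype won't tell you which problem you have.

For PTEN flanked by the daf-18 promoter and 3′ UTR, null-like salt avoidance is the expected outcome. A protein shortfall may be why, though that hasn't been shown. Human PTEN can work in worms from a single copy, so switching would needlessly cost you every variant at an unconserved position.

With ten weeks, start on the rescuing design now. The order is native promoter, GFP::T2A, PTEN with stop codon, unc-54 3′ UTR, and the loxP-flanked selection cassette, which you should not excise. Reproduce the whole thing, because the UTR alone is untested, as are codon optimization and added introns. Compare it with wild type and a matched null on the same day, using 100–200 adults per plate, and look for a shift toward wild type well beyond the variation between plates.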